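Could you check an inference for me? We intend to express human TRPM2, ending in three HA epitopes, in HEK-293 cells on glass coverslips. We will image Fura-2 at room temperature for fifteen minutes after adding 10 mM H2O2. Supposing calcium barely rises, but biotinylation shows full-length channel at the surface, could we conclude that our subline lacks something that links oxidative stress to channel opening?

Your argument treats a labelled molecule in the right place as a normally working one. Anything joined to a protein can add or block interactions, and location won't tell you whether it has. In immunology, a short peptide coupled to a targeting antibody can make it stick to cells that lack the antibody's target, so the cargo's behaviour gets misread as a property of the cells.

You could similarly blame your cells for what the epitopes do. With triple HA on its C-terminus, human TRPM2 arrives at the membrane but scarcely responds to H2O2, and even direct ADP-ribose gives much smaller currents. The tag probably disrupts the neighbouring NUDT9H domain, which gating requires. A flat trace is therefore expected with nothing missing from your subline.

Mutate the codon immediately after the first HA repeat to a stop, since the single-copy channel regains most of its function. Image it beside untagged and mock-transfected cells, and patch with 0.2 and 0.6 mM ADP-ribose at equal calcium. Pursue a missing link only if these channels give robust currents yet still ignore H2O2.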